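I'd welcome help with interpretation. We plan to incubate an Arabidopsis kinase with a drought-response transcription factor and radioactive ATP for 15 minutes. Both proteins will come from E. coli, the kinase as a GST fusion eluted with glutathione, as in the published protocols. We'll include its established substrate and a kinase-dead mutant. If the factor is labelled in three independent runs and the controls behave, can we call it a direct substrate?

Most reviewers would ask about a second plant kinase riding along, but bacterial expression of both proteins disposes of that.

My concern is that you will only ever see your enzyme joined to another protein. A large partner can hide surfaces or supply new ones, so a fusion may be faithful in one assay and misleading in the next. In the parasite Toxoplasma, a kinase carrying a fluorescent degradation tag can impair gliding before degradation is even triggered, probably through bulk, yet the line still responds as expected in other assays.

Your established substrate is one of those other assays, and cannot vouch for the transcription factor. You could end up crediting the kinase with a target it doesn't have. Preparations of the human kinase VRK1 fused to GST can label histone H3, then lose that activity on cleavage while keeping their usual one. Nobody knows whether conformation, affinity or an accompanying contaminant is responsible. For your enzyme this is only a suspicion, but the dead mutant would be blank either way, and papers using that fusion could share the error.

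As planned, you could write that the GST-fusion preparation phosphorylates the factor, with tag independence untested. To say more, cleave half a batch, clear away GST and protease, and mock-treat the remainder. Test equal molar amounts on both substrates in the linear range. If the ratio of candidate to established-substrate signal holds after cleavage, claim direct phosphorylation in vitro.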